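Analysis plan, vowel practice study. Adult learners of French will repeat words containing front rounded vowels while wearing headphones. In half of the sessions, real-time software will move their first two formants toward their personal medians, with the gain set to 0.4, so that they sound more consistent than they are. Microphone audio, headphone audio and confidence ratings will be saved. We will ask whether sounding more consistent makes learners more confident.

We will finalize the gain from recorded output, because tracking and filtering errors can rival natural vowel deviations. Even gain 0 may leave about half. That estimate has a narrow basis, so we will pilot gain 0 in our learners.

An independent offline tracker will measure both channels over matching windows. Each formant becomes c = 1200 × log2(F / baseline median), and each trial yields D = sqrt(c1² + c2²). We will raise the gain only if mean heard D / mean produced D falls clearly below 0.4. Confidence will be interpreted against each learner's measured ratio.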